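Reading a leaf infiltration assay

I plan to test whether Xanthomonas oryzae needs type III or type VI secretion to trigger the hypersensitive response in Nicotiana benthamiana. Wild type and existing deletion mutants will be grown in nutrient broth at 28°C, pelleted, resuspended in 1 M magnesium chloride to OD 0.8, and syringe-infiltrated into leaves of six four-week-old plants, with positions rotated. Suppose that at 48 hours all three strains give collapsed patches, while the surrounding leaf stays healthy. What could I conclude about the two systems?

The resuspension solution needs attention, because 1 M magnesium chloride is a hundred times the usual 10 mM. With three ions per formula unit, it is roughly 3 osmolar or more, corresponding to an osmotic pressure of at least 7 MPa. Leaf cell sap is roughly 0.3 to 0.4 osmolar, or about 1 MPa. Infiltration fills the air spaces with a volume that is a sizeable fraction of the tissue's water, so even dilution by all the local cell water would leave it strongly hypertonic, with magnesium at hundreds of millimolar.

The cells should plasmolyze within minutes, and the tissue should collapse within hours to a day. A bacterial hypersensitive response needs time for secretion genes to be induced and effectors delivered, and generally becomes visible over roughly 12 to 48 hours. The salt therefore acts first. Healthy surrounding tissue does not distinguish the two, since both kinds of damage stay largely within the infiltrated area, and rotating positions cannot help when every patch receives the same solution.

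The bacteria will suffer too. OD 0.8 is several hundred million cells per milliliter, normally ample for this assay, but the osmotic shock is likely to kill or inactivate many of them. Even the wild type may never deliver its effectors.

You could conclude nothing about either secretion system. The three collapsed patches are most likely salt injury, and 1 M magnesium chloride alone should produce the same lesion. They would not show that the systems are dispensable or redundant. Check whether 1 M was meant to be the stock concentration, then repeat in 10 mM with a buffer-only patch on every leaf. I would expect the buffer patch to stay healthy, the wild type and type VI mutant to cause collapse, and the type III mutant to give no hypersensitive response.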